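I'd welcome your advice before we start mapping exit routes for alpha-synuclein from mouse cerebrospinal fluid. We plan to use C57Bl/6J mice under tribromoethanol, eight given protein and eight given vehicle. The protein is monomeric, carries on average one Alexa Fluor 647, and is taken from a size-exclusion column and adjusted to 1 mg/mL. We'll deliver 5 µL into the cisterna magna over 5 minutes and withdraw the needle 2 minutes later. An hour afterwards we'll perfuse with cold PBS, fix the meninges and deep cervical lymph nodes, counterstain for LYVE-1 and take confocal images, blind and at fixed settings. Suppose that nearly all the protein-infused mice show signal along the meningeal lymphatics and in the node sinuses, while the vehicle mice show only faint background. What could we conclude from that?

If this experiment gave a wrong answer despite clean vehicle mice, the fault would lie in something fluorescent that only the protein group received. Vehicle controls reveal autofluorescence, but cannot show what carries the dye or how it reached a node.

Working backwards from the image, the signal could be free dye or labelled fragments. Size exclusion should remove nearly all unconjugated dye, and the usual linkages are stable over an hour. Some proteolysis is plausible, particularly after cellular uptake, but cleavage within a node would still mark a true destination. To give a false route, most of the signal would have to come from fragments formed before exit, with intact protein going elsewhere. That is unlikely over this interval.

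One step earlier, the label might redirect the protein. Alexa Fluor 647 adds roughly 1 kDa and a few negative charges to an already acidic, disordered 14 kDa protein. This could alter membrane binding or uptake somewhat, but lymphatic drainage is largely bulk flow that carries very different solutes. The dye would have to free a protein that is otherwise almost completely retained, which is implausible for a soluble monomer.

Earlier still, backflow along the needle track could reach cervical nodes through neck tissue. A two-minute wait may allow a little leakage, and this could add to node brightness. However, it would poorly explain consistent signal along intracranial meningeal lymphatics, and 1 µL per minute is a conventional, modest infusion rate.

The result would therefore support the conclusion that labelled monomeric alpha-synuclein delivered into cerebrospinal fluid reaches meningeal lymphatics and deep cervical nodes within an hour in anaesthetised mice, consistent with lymphatic drainage. Unlabelled monomer very probably does the same. The images would not establish what fraction leaves this way compared with nasal or blood routes, whether it remains intact, or how aggregates behave.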